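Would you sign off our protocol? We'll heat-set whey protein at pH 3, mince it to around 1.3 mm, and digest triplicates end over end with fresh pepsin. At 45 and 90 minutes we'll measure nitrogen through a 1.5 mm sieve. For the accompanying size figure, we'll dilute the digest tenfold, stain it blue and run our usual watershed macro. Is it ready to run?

Both the dilution and the macro are designed to turn touching objects into separate ones. That helps when contact is accidental. When the objects are really joined, it substitutes small pieces for the larger body that has to fit through an opening.

You would be doing this twice, once in the dish and once on the computer. Your figure could suggest that everything should pass while the sieve holds a substantial share, and you might dismiss a real result as poor nitrogen recovery.

Whey gel set at pH 3 gives a sticky mince, which probably remains clumped under your gentle mixing, unlike equally fine pH 5 mince that passes completely. So change the imaging before you run. Gently tip a dedicated tube into a broad dish and photograph it at once, undiluted and unstained. Switch watershed off, size each clump whole, and report the area fraction in objects exceeding 1.5 mm. Then carry out your usual preparation on the same material. The comparison hasn't been validated, so try a few tubes first, with a nonsticky gel as an overlap control.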